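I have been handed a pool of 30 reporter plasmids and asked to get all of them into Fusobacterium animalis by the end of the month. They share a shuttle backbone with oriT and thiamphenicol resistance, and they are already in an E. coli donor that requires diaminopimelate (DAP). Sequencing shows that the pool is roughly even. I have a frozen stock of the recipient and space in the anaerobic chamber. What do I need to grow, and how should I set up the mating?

I should do the arithmetic before inoculating anything. A 95% chance of catching all k constructs takes about k × ln(20k) independent transconjugants, which is roughly 190 for my pool. Untreated F. animalis yields only 10^-8 to 10^-7 per recipient, so I need 2 to 20 billion cells, plus a margin for unevenness and siblings. One small mating would leave gaps.

My instinct is to heat-shock the recipient, but useful stresses vary among bacteria, and I can't count on 42°C here. Brief ethanol exposure is the better bet, with a possible gain of about fourfold.

I'll grow the donor for about 9 hours, and the recipient anaerobically for about 6 hours in tryptic soy broth with 5 µg/mL hemin and 1 µg/mL menadione. Both get harvested at 3,500 × g for 5 minutes and washed in antibiotic-free medium.

Then comes the part I mustn't skip. The recipient alone goes into 12% (vol/vol) ethanol for 15 minutes, and I wash it before it meets the donor.

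I'll combine the cells in 1 mL of supplemented broth, pellet at 1,500 × g for 5 minutes, and spot onto Columbia agar with hemin, menadione and 300 µM DAP. After 18 to 20 anaerobic hours at 37°C, I'll select anaerobically on 5 µg/mL thiamphenicol, omitting DAP so the donor cannot grow.

The evidence for ethanol is narrow, so before using the pool I'll split several independent cultures among ethanol, heat and no treatment. I need viable counts before and after, transconjugants per recipient, and colonies per mating, since killing cells can flatter the ratio. Poor survival would mean using less ethanol or less time. Total yield will decide my donor-to-recipient ratio, and I'll call the job finished once genotyping finds all 30.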